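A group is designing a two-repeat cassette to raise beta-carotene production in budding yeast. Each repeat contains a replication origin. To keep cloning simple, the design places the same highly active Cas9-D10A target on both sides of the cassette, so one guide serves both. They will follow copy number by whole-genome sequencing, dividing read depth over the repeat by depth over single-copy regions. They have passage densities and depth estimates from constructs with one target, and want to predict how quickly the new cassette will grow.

The identical targets put a strong nick on both flanks, an arrangement that can fail to expand at all.

Consider where extra read depth comes from. A fork meets a nick, breaks, and restarts in the wrong repeat, adding copies. Gain therefore depends on both breakage and productive repair. If the flanks acted independently, solo rates a and b would give a + b. But both act on one array, so write the pair's rate as S(a + b), where S must be measured. Two strong nicks can push S below one, possibly because simultaneous breaks obstruct repair. Unequal nicks can raise it to two or three.

It follows that one target should be replaced with a different, weaker one, and both guides expressed. Start near a third to half of the strong rate, measured in the finished cassette, and try a weak partner too. For triplicate pairs, singles and no-guide controls, calculate (final copies − initial copies) / generations. Choose the greatest absolute gain. Few pairs have been examined, so this comparison is essential.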